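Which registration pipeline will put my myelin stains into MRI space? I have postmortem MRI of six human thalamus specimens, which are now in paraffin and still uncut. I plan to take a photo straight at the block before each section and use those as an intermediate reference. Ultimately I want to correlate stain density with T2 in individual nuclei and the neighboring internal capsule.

Change the photography first. Straight-on pictures include anatomy lying below the cut, so any pipeline may match your stains to boundaries from the wrong depth.

Set a wide, even source and the camera on either side, roughly 57° from the block's normal, and filter for s-polarization. That is Brewster's angle, which confines the image to the surface but leaves little besides knife streaks to register. The crucial step is to elevate the source a few degrees, aimed down at the block, without disturbing camera or polarizer. Test several elevations and keep whichever best separates capsule from thalamus without revealing submerged tissue. Going far enough to lose every streak brings that tissue back. Brightness ranking may invert, so label structures anatomically.

Use a telecentric lens and undo foreshortening with an affine fit to a grid photographed in the cutting plane. Align frames along the microtome's travel and destripe them. Register MRI to this stack nonlinearly in 3D using modality-independent neighborhood descriptors, then match stains in 2D.

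The lighting benefit has not been quantified, and small structures align less reliably, so inspect each nucleus before correlating anything.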